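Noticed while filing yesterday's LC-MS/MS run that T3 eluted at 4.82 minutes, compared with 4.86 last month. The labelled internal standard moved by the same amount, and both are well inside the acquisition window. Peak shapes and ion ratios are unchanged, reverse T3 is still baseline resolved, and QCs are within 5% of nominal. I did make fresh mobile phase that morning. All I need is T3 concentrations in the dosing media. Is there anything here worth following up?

No, there is nothing to follow up. A shift of 0.04 minutes is 2.4 seconds, or under 1%, which is ordinary variation between runs a month apart. A tiny difference in the composition of the fresh mobile phase would easily explain it.

The internal standard moved with T3 and the ion ratios held, so the peak's identity is secure. Reverse T3 is resolved and your QCs confirm the quantification. Report the dosing media concentrations as they stand and finish filing the run.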